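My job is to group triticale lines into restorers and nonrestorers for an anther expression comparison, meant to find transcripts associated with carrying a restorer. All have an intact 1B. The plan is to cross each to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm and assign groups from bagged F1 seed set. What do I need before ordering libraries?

A nearly sterile testcross can come from a restorer carrier. In wheat with this cytoplasm and the Pavon tester, some such families regain about 2 seeds per spikelet after one backcross, still with one 1B. The F1 background might suppress a normal allele, or a weak allele might need a mostly tester background. If triticale behaves similarly, carriers would contaminate my negative group. I will pollinate sterile F1s with the maintainer and score bagged 1B/1RS.1BL offspring beside controls. Lines that recover will form a separate group, and the libraries will wait until then.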